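A marker in a mixed transfection is meant to identify cells that express every plasmid added. With three or more plasmids, many cells show the marker yet lack detectable expression of another, for reasons unknown. Counting them all as complete understates what a fully expressing cell produces.

The general difficulty is that having a tool inside a cell doesn't prove that it has acted. Cells where it hasn't pull the result towards no effect.

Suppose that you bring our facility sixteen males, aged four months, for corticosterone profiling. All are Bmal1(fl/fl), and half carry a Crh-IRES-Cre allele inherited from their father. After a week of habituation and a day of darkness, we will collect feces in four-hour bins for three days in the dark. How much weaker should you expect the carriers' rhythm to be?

Your Cre genotype is the marker, and BMAL1 loss is the event that it supposedly guarantees. Neurons that keep the protein correspond to the incomplete cells, and can go on timing hormone release. You may therefore see no weakening, and wrongly decide that their clock is unnecessary. The resemblance is only one of pattern: extra DNA doesn't rescue lipid transfection, but extra Cre can help here.

One copy of this driver can leave BMAL1 in paraventricular CRH neurons, presumably through incomplete recombination. With two, expect about half the normal amplitude and scattered peak times. We advise intercrossing carriers and genotyping both Crh alleles to identify Crh(Cre/Cre); Bmal1(fl/fl) pups. Cover knock-in side effects with Crh(Cre/Cre); Bmal1(+/+) controls. Not all labs find this requirement, so first co-stain CRH and BMAL1 at both doses, giving intraventricular colchicine 24 hours before perfusion to reveal CRH cell bodies.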